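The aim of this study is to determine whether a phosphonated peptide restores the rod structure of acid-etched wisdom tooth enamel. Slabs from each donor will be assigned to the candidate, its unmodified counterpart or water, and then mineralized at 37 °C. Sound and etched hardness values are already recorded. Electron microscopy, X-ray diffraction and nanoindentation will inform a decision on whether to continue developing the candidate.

A quick verdict from strongly supersaturated buffer could label a working peptide inactive. Such buffer can leave all groups disordered despite trace fluoride, probably through spontaneous precipitation. The primary analysis will therefore use slabs kept for six days in artificial saliva of documented composition, renewed daily. Day-three samples and a concentrated-buffer arm will be secondary.

Beforehand, we will monitor enamel-free media for 24 hours at 37 °C for sediment and rising extinction at 405 nm. If the primary medium precipitates, we will lower its calcium, phosphate or pH and retest. A pilot must show little deposition on both controls, because evidence for these conditions is limited to one peptide family.

Success will require aligned crystals continuous with enamel in cross-section, together with greater hardness recovery than either control. Recovery is defined as (treated − etched)/(sound − etched). Diffraction will serve only to identify the mineral.

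Disorder across all groups will be classed as inconclusive and will prompt a change of medium. Thin ordered growth unique to the candidate will prompt longer incubation.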